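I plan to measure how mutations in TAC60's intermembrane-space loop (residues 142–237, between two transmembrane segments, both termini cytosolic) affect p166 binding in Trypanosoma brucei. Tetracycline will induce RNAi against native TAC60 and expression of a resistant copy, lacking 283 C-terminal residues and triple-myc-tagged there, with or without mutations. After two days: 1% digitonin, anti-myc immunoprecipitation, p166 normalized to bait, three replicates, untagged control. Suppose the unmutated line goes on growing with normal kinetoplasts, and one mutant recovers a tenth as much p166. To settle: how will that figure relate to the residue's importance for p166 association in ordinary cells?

The truncated, tagged protein could be a poor baseline if it failed to assemble normally. However, the deletion is cytosolic and leaves the loop and both transmembrane segments intact. More decisively, TAC60 is needed for kinetoplast segregation, so continued growth with normal kinetoplasts shows that the construct works, provided native TAC60 is effectively depleted. Mutant and reference also share the same truncation and tag.

A mutant could instead lose p166 by failing to reach or insert into the outer membrane, which normalizing to bait would not correct. This is less likely for a loop substitution with intact membrane anchors, and mitochondrial fractionation would check it.

The measurement also covers only complexes that dissolve in digitonin and survive washing. A weakened contact can dissociate during that process while persisting in the intact attachment complex, where many neighbouring contacts hold the partners together. This can change the size of the effect considerably, but is unlikely to invent a defect relative to an identically treated reference.

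A tenfold drop is therefore good evidence that the residue matters for p166 association in ordinary cells, through direct contact or local loop folding. It does not mean tenfold lower affinity or 90% less association in vivo. The mutant's growth and kinetoplast segregation will show how severe the defect is in cells.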